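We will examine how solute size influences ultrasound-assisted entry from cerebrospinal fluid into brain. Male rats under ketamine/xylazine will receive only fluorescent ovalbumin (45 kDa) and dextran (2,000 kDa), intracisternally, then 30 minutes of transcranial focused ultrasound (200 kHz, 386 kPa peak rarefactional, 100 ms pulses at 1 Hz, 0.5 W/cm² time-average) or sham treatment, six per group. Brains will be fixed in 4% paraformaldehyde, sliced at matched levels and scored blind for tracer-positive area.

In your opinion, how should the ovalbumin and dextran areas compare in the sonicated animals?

Both tracers can travel with cerebrospinal fluid along the brain surface and perivascular spaces, where transport depends relatively little on size. Entry into tissue is more selective. Ovalbumin, roughly 6 nm across, can pass between astrocytic endfeet and through extracellular spaces, whereas 2,000 kDa dextran, roughly 50 nm across, is comparable in size to those gaps.

Ultrasound could erase this difference if it opened the tissue substantially. However, the mechanical index is about 0.86, no microbubbles are given, and heating should be slight at this frequency and average intensity. Enhanced movement along existing routes is much more likely than disruption sufficient to remove size selectivity.

Processing could also affect the comparison. Paraformaldehyde anchors ovalbumin but retains dextran poorly unless it carries fixable amines, so washout could exaggerate the gap. This would affect the size of the difference without reversing its expected direction. Lysine-fixable dextran and thresholds calibrated for each fluorophore would make the ratio more meaningful.

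The ovalbumin-positive area should therefore be clearly larger than the dextran-positive area in sonicated animals. Ovalbumin should spread diffusely into parenchyma, with dextran remaining mainly at surfaces and around vessels. Ultrasound may increase both areas relative to sham, with the larger absolute gain likely for ovalbumin.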